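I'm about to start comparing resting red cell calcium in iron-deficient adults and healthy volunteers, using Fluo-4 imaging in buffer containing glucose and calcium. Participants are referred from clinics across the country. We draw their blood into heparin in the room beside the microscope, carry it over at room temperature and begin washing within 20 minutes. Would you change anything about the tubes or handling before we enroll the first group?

Room-temperature heparin is the usual choice, and its weakness emerges over a day or more in transit, when cells deplete their fuel and start leaking calcium. That is when chilled citrate-phosphate-dextrose-adenine tubes help. Your blood is washed within 20 minutes, long before such depletion, and fresh cells give similar baselines in either anticoagulant. Go ahead with heparin as planned, treating both groups alike and recording draw times. Reports on handling are not uniform across labs, so confirm on one split sample that immediate washing and a 20-minute wait agree.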